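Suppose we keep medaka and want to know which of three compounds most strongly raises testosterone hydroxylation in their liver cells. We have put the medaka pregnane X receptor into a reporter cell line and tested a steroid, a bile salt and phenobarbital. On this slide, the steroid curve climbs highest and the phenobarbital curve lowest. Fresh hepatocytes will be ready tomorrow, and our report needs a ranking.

Copying that order into the report could put the best inducer last. A reporter tells you roughly where to dose, but its tallest curve need not mean the most enzyme. In zebrafish hepatocytes, expect phenobarbital to give about double the activity of androstanol, a stronger reporter agonist, despite fish having no constitutive androstane receptor. Perhaps liver cells consume the steroid, but that is unproven, and medaka may behave differently. So dose tomorrow's cells across each reporter range, carrying phenobarbital to about 3 mM. After 48 hours, check viability and rank the measured 6β-hydroxylation plateaus.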